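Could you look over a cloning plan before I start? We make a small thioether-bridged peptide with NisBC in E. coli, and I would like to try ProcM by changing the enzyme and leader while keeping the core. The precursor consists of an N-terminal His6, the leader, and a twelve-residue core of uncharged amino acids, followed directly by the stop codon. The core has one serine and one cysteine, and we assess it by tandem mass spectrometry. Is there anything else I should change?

Your plan is fine as it stands. Carrying a core over to a new synthetase needs extra thought when tags sit beside the ring, because they become part of what the enzyme must accept. Highly charged FLAG in that position can stop ProcM from producing a ring that NisBC makes readily. Your only tag is ahead of the leader, and your uncharged core ends at the stop codon, so there is no such tag to replace.

Put a ProcM leader in place of the nisin leader, keep the core, and coexpress with ProcM. Grow a culture without the synthetase alongside it, and purify both peptides through His6. Look for a loss of 18 Da, which indicates dehydration. Ring closure adds no further mass change, so examine the fragments for suppressed cleavage between the serine and cysteine positions, using your NisBC product as a reference.

If the peptide comes back unmodified, run a natural ProcM substrate to check that the enzyme is active under your conditions. You can start cloning now.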